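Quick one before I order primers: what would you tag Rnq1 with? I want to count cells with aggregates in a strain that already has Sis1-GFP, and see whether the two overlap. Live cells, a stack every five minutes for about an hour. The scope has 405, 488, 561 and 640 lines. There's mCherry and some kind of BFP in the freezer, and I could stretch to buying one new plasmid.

I'd buy a yeast codon-optimized mScarlet-I tagging plasmid and put the tag on the C terminus of Rnq1 at its own locus. It suits your 561 line, separates well from GFP and is considerably brighter than mCherry, which helps with small foci over thirteen stacks.

Your mCherry is a reasonable free option if you only need large aggregates, though you may undercount faint ones. On overexpressed Sup35NM it can look diffuse despite aggregates, probably because cleaved fragments still fluoresce, but that may not apply to Rnq1. Skip the BFP, since repeated 405 exposure stresses yeast and could itself move Sis1. Proteins for the 640 line are generally too dim to help here.

1. Choose the plasmid before ordering primers, since annealing sites vary, and check that its marker differs from the one on Sis1-GFP. Use 40 to 50 bases of homology on each side, remove the stop codon and include a flexible linker of about eight to ten residues.

2. Check the junctions and keep two or three clones. Tags can alter aggregation, so confirm prion status by SDD-AGE or sedimentation against the untagged parent. Whichever tag you use, check that it shows foci in known [PIN+] cells before scoring diffuse cells as negative. Make a cured control by passaging about three times on 3 to 5 mM guanidine hydrochloride. Its Rnq1 should be diffuse.

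3. Image log-phase cells in synthetic medium on concanavalin A-coated glass at 30°C. Add extra adenine for ade1 or ade2 strains to suppress vacuolar fluorescence.

4. Start with 11 to 13 planes at 0.5 µm spacing, 100 to 200 ms exposures and low power. Take both colors sequentially at each plane, because foci can move between whole stacks. Check bleed-through with single-color strains.

5. Count at least 200 cells from each of three cultures, using the first time point so bleaching doesn't bias the result. Much of Sis1 is nuclear, so score overlap as enrichment over the local background.

If native Rnq1 proves too faint, express an extra tagged copy from CUP1 with about 50 µM copper for two to four hours. Foci will be clearer, but overexpression changes their number, so keep induction identical across samples.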